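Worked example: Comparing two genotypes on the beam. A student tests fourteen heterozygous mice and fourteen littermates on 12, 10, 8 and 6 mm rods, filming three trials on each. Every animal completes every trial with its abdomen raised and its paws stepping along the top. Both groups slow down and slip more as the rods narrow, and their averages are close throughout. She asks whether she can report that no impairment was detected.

Similar times can deceive when some mice crawl, dragging the belly or hugging the rod, at about the pace at which others walk. For that reason, trials are sorted into walks, crawls and failures before the numbers are interpreted. Such masking is not found consistently across laboratories, and wherever crawling occurs it should be checked by timing both styles on the same rod.

Here the raised abdomens and stepping paws settle the matter. Every trial was a walk, so walking success is complete in both groups and further scoring of style would add little. The rising slip counts also indicate that the thinner rods were challenging.

The ordinary analysis is therefore appropriate. The student should average each mouse's times and hindlimb slips over a fixed central stretch, then compare genotypes at each diameter, allowing for the four comparisons. All diameters belong in the report, since a deficit may be confined to the middle sizes or the thinnest. If those comparisons show no difference, she can report no detected impairment on this task, with confidence intervals.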